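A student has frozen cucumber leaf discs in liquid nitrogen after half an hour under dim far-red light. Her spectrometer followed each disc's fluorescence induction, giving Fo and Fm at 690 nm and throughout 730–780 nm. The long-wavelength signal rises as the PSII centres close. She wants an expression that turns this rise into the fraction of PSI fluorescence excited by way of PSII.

Each long-wavelength reading sums three emissions: direct PSII fluorescence, PSI fluorescence fed by spillover, and intrinsic PSI fluorescence. The first two rise together, while the third is assumed constant.

Write R for Fv/Fm, γ for PSII's share of Fm, and S for the spillover fraction of PSI emission. If 690 nm is purely PSII and each photosystem's ratio is independent of wavelength, then

R(λ) = γR690 + (1 − γ)RI, where RI = S·R690.

Rearranging gives

S = (R/R690 − γ)/(1 − γ).

The simple ratio R/R690 therefore overstates S unless γ vanishes. In leaves it does not, because PSII's slowly declining tail persists after the PSI band fades. Approximating that tail by a line gives

γ(λ) = (a + bλ)/Fm(λ).

Thus γ and R share a minimum, near 750 nm, and climb beyond it.

She should plot R first, then substitute this γ into the first equation and fit a, b and RI by least squares over 730–780 nm, using her measured Fm spectrum. She then evaluates S at the minimum. Since linearity is an assumption, she should also try a gently curved tail and report S for γ = 0–0.20.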